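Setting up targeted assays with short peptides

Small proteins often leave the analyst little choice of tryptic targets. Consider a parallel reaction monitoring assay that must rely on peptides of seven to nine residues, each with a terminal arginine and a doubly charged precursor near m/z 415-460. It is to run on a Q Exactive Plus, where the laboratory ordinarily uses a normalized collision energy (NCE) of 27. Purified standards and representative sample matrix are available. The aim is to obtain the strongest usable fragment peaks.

The most useful adjustment is to set the collision energy (CE) directly and search upward from the lowest value the instrument accepts. Peptides of this class usually perform best at CE 10-12, and the minimum of 10 is frequently the best setting of all.

Conventional practice points elsewhere. For a doubly charged ion, the accepted relation is CE ≈ NCE × (m/z ÷ 500) × 0.9. At m/z 440, NCE 27 thus corresponds to about 21. An analyst who explores 18 to 24 will find a best value within that interval while remaining well above the optimum. The twofold discrepancy may reflect a mismatch between the formula and the instrument's energy scale, or the loss of useful fragments from peptides that cleave very easily.

Begin by injecting a fixed amount of standard at CE 10. A convenient scheme uses about 50 fmol and takes the combined area of the ten most intense fragments as the response. Repeat the injection at increments of 2, holding the other conditions constant, until the response has clearly decreased. Plot each peptide separately and select its highest point. A curve that descends from the first injection is common, and its maximum should be reported as lying at the lower limit of the instrument.

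Next, acquire an independent series in NCE mode and compare the two sets of responses as measured. Direct CE nearly always provides the greater maximum, although the occasional peptide is better served by NCE.

Finally, examine the selected fragments in the sample matrix. When interference requires a change to a cleaner quantifier, consult the curve for that individual ion, whose optimum can differ from that of the sum.

For the assay considered here, assign CE 10 to each target unless another setting yields a larger interference-free response.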